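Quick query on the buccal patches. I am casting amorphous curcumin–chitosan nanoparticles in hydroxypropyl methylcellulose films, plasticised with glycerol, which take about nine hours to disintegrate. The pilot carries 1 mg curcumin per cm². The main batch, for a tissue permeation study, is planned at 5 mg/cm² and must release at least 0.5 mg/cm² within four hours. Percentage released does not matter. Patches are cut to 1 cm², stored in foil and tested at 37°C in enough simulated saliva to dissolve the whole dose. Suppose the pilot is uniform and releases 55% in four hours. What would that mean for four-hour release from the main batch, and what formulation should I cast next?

The pilot delivers 0.55 mg/cm², only just above the requirement. The main batch needs to release 10% of its load, which looks easy: proportional scaling gives 2.75 mg/cm², and square-root scaling for a dispersed drug gives about 1.2. Both estimates assume that the curcumin stays in the same physical state at either loading.

The two films can be compared from casting onwards. Crowding may aggregate particles during drying, but that alone would probably slow release without cancelling a fivefold increase in dose. Foil storage protects both from light and moisture. Degradation in simulated saliva should remove broadly similar fractions, and the bath can dissolve either dose, so bulk saturation is excluded.

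The important difference appears on wetting. A film that takes nine hours to disintegrate remains a gel throughout the test, and the amorphous particles dissolve into the small volume of water inside it. That water can become strongly supersaturated however large the bath is. Hydroxypropyl methylcellulose inhibits crystallisation, but the main batch has roughly a fifth as much polymer per unit of curcumin. Once crystals form, they consume the amorphous material and pull the dissolved concentration towards the very low crystalline solubility. The absolute amount released could then fall below the pilot's, which has almost no margin.

Extra polymer would improve protection but thicken the gel and prolong confinement. A matrix that breaks up sooner addresses the cause by letting particles reach the bath before they crystallise. Hydroxypropyl starch is a reasonable choice because it forms mucoadhesive films and disperses readily in water.

The pilot would not establish that the main batch passes. Crystallisation inside the gel is a substantial, unproven risk that could leave release below 0.5 mg/cm². Cast the 5 mg/cm² batch in glycerol-plasticised hydroxypropyl starch, formulated to disintegrate well within four hours. Confidence in this choice is moderate, so confirm four-hour dissolved curcumin release before committing tissue.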